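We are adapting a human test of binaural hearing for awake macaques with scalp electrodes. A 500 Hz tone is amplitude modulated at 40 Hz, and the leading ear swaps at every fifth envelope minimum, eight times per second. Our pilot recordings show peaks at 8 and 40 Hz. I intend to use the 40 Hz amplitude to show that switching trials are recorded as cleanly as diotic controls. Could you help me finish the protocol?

The response to regular phase switches is not sinusoidal, so it has harmonics, and your fifth lands exactly on 40 Hz. It can make equally clean recordings differ in amplitude, however long your epochs are. In humans, expect a modestly larger 40 Hz peak with switching, even though an isolated phase change briefly suppresses it.

The most useful change is to modulate at 80 Hz and switch at every tenth minimum. The harmonics should have largely faded there, making the envelope response a safer check. This rests on limited human evidence, and overlap is not a proven cause of the increase, so check it in your animals.

1. Interleave diotic trials with equally large phase jumps that are identical in both ears.
2. Cut epochs containing whole switching cycles, and average their complex spectra before taking magnitudes.
3. Inspect the harmonics in both conditions, especially 72 and 88 Hz, or 32 and 48 Hz in your pilot.

If switching produces neighboring peaks comparable to the envelope amplitude difference between conditions, judge quality from nonharmonic noise bins and rejection rates instead.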